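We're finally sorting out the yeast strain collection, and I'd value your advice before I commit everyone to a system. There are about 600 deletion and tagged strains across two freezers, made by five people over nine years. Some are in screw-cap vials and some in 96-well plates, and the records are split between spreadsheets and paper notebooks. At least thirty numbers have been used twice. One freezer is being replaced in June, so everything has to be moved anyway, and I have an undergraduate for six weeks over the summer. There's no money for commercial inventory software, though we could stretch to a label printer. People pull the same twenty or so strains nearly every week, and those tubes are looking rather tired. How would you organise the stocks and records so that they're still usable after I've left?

I'd build one renumbered collection, with a master set, a backup in the other freezer and a single shared spreadsheet. Keep the June move separate from the reorganisation, so that nothing is sorted in a hurry.

1. Before June, photograph and label every box and plate, scan the notebooks, and contact former members about ambiguous strains. Move boxes intact on dry ice once the new freezer is stable.
2. Give every strain a permanent number with a new prefix. Keep the old number and maker as searchable fields, and treat duplicated numbers as different strains until proven otherwise.
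3. Use one row per strain, recording genotype, background, mating type, parent, plasmids, notebook reference, locations and verification status. Store it in a lab-owned account with version history and two editors.
4. Buy the printer, choosing thermal transfer with cryogenic labels. Label tubes before freezing, and number the caps too.
5. Have the student restock about 30 strains a day in overlapping batches, most valuable first. Streak on YPD, maintaining selection for plasmids, check markers, and freeze two screw-cap vials in 15% glycerol at −80°C. Seal plates with fresh foil after sampling, and keep the originals until the replacements have regrown.
6. Reserve PCR checks for the duplicated numbers, the popular strains and anything with unexpected markers. Verifying all 600 would swamp the summer.
7. Remake the twenty favourites from the oldest trustworthy stocks, checking growth on glycerol to exclude petites. Put several working vials of each in a separate box, and have people scrape them without thawing.

If time runs short, catalogue the rarely used plates by well and leave them as they are. A free database such as eLabFTW becomes worthwhile if you need an audit trail and have someone to maintain it.

Finally, name a successor now and tape a one-page procedure to the freezer. Its main rule should be that nothing goes in without a number and a completed record.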